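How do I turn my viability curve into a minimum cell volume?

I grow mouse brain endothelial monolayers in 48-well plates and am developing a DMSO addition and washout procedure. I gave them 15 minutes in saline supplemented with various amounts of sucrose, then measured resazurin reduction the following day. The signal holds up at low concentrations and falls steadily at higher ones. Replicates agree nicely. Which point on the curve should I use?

Get a matching NaCl curve before picking a point. Sucrose looks like a clean test of volume because it adds no ions, but it can injure attached endothelial cells more than salt at the same nominal osmolality. Your curve may therefore understate their shrinkage tolerance, while salt alone could overstate what is safe in a sugar washout. Not every lab sees this, and sucrose nonideality may explain some of it, so test it on your line.

1. Starting from one isotonic HEPES saline with calcium and magnesium, make both series at 500, 1000 and so on up to 4000 mOsm/kg.

2. Work in molality, m. Sucrose contributes roughly m(1 + 0.095m) Osm/kg, and NaCl contributes 1.85m, rising to 2.0m when concentrated. Reaching 1500 mOsm/kg takes about 375 g sucrose or 38 g NaCl per kilogram of water.

3. If you mix from stocks, estimate the result as (V₁w₁M₁ + V₂w₂M₂)/(V₁w₁ + V₂w₂). Here V is volume, M is osmolality, and w is density times water mass fraction. That ignores nonideality, so follow up with an osmometer.

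4. Take a baseline resazurin reading, run both series together for 15 minutes, restore isotonic buffer, and reread after 24 hours of culture. Your yield is final over initial signal, divided by the same ratio for isotonic wells given identical washes.

5. Fit Y = A + (1 − A)/(1 + (ΔM/B)^C) once per solute, where ΔM is the excess over isotonic and A, B and C are free parameters.

6. Overlay the fits. If they coincide, shrinkage is a plausible cause. If they split, suspect something additional, recheck osmolalities and look for lifted cells.

7. Choose your point before the harsher solute starts costing appreciable yield, and divide isotonic osmolality by it. For example, if both were harmless at 1000, then 300/1000 would permit shrinking to 30% of the osmotically active volume.

Finally, try that limit in your whole DMSO procedure. Swelling and DMSO toxicity need their own experiments.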